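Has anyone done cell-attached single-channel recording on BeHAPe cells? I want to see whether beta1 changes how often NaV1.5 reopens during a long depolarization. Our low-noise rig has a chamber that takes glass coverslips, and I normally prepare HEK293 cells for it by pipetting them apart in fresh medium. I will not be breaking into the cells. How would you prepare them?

Make conditioned medium first, more than a week ahead, and use it wherever you would use fresh medium after lifting. BeHAPe cells bleb in response to fresh medium and shear, even with beta1 restored. Blebs can prevent a gigaohm seal, which you need just as much without breaking in.

1. Take a culture to confluence in IMDM with 10% serum and keep it going for a further week. Pass its medium through a 0.22 µm filter and hold it at 4°C. Younger medium is untested.
2. Work with the larger diploid cells, which arise spontaneously. Sort by forward and side scatter, because Hoechst is toxic to them.
3. Reverse-transfect with a GFP marker. Expect roughly a third to turn green.
4. At 24 hours, detach with Versene, then wash and suspend in your conditioned medium.
5. Run the suspension directly through 10 µm nylon mesh and pipette only lightly afterward. The mesh spares the cells most of the shear of trituration. A standard 35–40 µm strainer passes small clumps.
6. Seed several dilutions in conditioned medium, in separate dishes, so that some cells remain solitary overnight. The established surface is 35 mm tissue-culture plastic, so try your coverslips alongside it first.
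7. Patch 12–16 hours later, or 24 at most, and within 36–48 hours of transfection.
8. Bring out one coverslip at a time. Sealing and all sweeps must fit into about 30 minutes in bath.
9. Pick smooth cells of matching brightness, and use your normal single-channel pipettes. If most cells have blebs, review the medium, pipetting and bath time.

These precautions come from qualitative whole-cell experience in a single lab and will not remove every bleb. Conditioned medium and low shear are better supported than Versene or the overnight rest. Use a trial session to learn how many patches a day you can expect.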